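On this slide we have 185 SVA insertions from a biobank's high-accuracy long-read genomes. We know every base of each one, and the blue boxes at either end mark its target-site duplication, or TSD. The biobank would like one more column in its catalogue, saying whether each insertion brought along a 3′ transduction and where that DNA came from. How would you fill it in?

Most people would take leftover sequence of at least 30 bases and demand one genomic match. Both requirements throw away real events. A transduction can be about nine bases long, often just the parent's TSD, and a longer one may match its own siblings in the reference.

So align to the subfamily consensus and save whatever lies between the element and the right-hand blue box. Ignore poly(A), including the odd substitution.

Can you map nine bases across a genome? No, but you can compare the whole insertion with plausible parents and their flanks. Do the extra bases match what comes straight after a parent's tail, starting with that parent's TSD? Then make the call. Remember, that duplication is separate from our blue boxes. If nothing matches, write "unresolved." Try unrelated flanks too, because A-rich strings match easily by luck.

Now, what about several hits? Look at each. One with a trailing poly(A), or packaged with an SVA between duplications, is probably another passenger. The original has neither feature, and chimpanzee usually has it. Finally, give the biobank totals both including and excluding short calls.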